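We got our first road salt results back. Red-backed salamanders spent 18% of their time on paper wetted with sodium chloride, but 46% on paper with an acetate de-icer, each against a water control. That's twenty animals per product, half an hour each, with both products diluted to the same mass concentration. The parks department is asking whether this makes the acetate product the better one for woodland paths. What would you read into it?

Not yet. The salamanders avoided salt and showed little sign of avoiding the acetate, but avoidance doesn't measure harm, and a harmful product they don't avoid could be worse. Equal masses also probably gave the acetate a lower osmotic concentration, which alone might explain the gap. And half an hour only captures quick reactions, so they might still avoid the acetate once they settle.

Before recommending either, I would:

1. Repeat the choice test at realistic runoff concentrations, since application rates differ, and at matched osmolality. Score positions every 15 minutes for 24 hours, keeping the paper damp and using infrared at night.
2. Compare published amphibian toxicity data for the actual ingredients, including additives.
3. Check where the paths drain, because acetate consumes oxygen as it breaks down in pools, whereas chloride persists.

Meanwhile, tell the parks department that the acetate was less repellent over half an hour but isn't yet shown to be safer, and that clearing snow and using plain grit is the cautious option.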